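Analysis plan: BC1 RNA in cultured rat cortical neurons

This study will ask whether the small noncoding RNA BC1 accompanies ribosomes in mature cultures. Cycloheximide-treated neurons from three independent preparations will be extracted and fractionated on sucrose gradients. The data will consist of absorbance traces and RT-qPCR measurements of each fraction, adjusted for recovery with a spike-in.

The outcome will be percent comigration, calculated as 100 × (BC1 in fractions at or beyond 40S) / (BC1 in all fractions).

Native gradients can miss a small RNA's ribosome association in cultured human cells. Whether neurons behave likewise is unsettled, so sister cultures will receive 0, 0.5, 1 or 2% formaldehyde for 10 minutes before glycine quenching and lysis with sonication. The top dose deliberately exceeds common practice. Fractions will undergo proteinase K digestion, for an hour at 42°C and another at 55°C, before RNA purification. Lysis yield and an unrelated cytoplasmic small RNA matched for abundance will be measured throughout.

Native conditions will be retained if BC1 already accompanies ribosomes in them. Otherwise, a shift confined to BC1 will lead us to adopt the lowest concentration combining near-maximal retention with good extraction. Peak broadening will not disqualify a concentration. An equal shift in the reference RNA will be treated as suspected bystander capture, and the dose reduced. If both remain light, no association will be claimed.

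A positive result from fixed neurons will be called association once an unfixed BC1 pull-down recovers ribosomal proteins above its negative control.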